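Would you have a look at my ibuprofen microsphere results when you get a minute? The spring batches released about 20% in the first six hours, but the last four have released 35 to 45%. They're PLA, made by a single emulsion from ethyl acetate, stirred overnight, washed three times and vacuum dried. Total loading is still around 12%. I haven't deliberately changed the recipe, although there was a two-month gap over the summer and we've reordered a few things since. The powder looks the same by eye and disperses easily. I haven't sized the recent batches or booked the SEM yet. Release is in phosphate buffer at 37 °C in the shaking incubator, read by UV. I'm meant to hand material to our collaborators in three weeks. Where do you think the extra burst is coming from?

My best bet is that more ibuprofen is sitting at or near the surface, because one of the reordered materials has changed how the particles form. Total loading wouldn't reveal that.

I'd suspect the PLA first, since a different molecular weight, end group or stereochemistry can change the burst. PLLA in place of PDLLA is worth ruling out, as it crystallises and pushes drug outwards. Next is the stabiliser, where a different grade can give smaller particles that look identical by eye. Compare the old and new labels and certificates, and return to the spring grade if they differ.

After that comes process drift. A warmer lab or different airflow can change size and porosity, while warm drying can bring drug to the surface. Another stirrer may mix harder at the same rpm and give smaller particles, so check that you're still using the same one. Restore the spring conditions and dry at room temperature. The assay could also have shifted, because ibuprofen solubility depends strongly on pH, so check the buffer, incubator temperature and UV standards.

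Start with a six-hour release of retained spring powder, if you have any, beside a recent batch in fresh buffer. If the spring sample still gives 20%, the particles have changed. If both are high, suspect the assay, though the old powder may have aged. Meanwhile, size both under an optical microscope and look for surface crystals, using crossed polarisers if available. Also rinse about 10 mg of each in buffer for a minute or two and assay the liquid. Much more drug in the recent rinse points to surface deposits, while smaller particles with a clean rinse point to the stabiliser or stirring. Book the SEM now to check for pores.

This week, make small batches on one stirrer, swapping the old materials back one at a time, and order any replacements straight away. That leaves week two for production and week three for testing.

If time runs short, briefly wash a portion of the recent material in cold pH 7.4 buffer, rinse with water and redry, or sieve out the fines if size is the cause. Remeasure loading and release, and tell your collaborators about the extra step.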